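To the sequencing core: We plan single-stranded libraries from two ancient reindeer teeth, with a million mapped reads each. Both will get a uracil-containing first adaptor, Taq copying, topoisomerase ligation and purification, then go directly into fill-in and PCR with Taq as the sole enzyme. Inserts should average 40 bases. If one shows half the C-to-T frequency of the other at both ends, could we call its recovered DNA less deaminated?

Reply: Sampling error is the usual objection, but at that depth it won't explain a twofold gap at ordinary ancient damage levels.

Whenever a low signal is the finding, we ask whether processing could have removed it, since a treatment aimed at by-products can attack the sample too. Uracil adaptors normally come paired with uracil-DNA glycosylase and APE 1 to destroy dimers. That digestion also attacks deaminated cytosines, and in topoisomerase libraries it can erase the 3′ C-to-T rise even after copying, leaving 5′ damage and yield looking normal.

However, that loss requires the glycosylase, and your samples never meet it. The adaptor's uracil removes nothing by itself, and Taq reads through uracil in the inserts. So yes, you could draw that conclusion. We'll prepare both libraries as written and compare their profiles in the usual way.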